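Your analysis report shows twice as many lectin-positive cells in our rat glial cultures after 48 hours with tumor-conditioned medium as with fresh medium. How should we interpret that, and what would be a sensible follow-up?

The likeliest explanation, if your microglia are growing with astrocytes, is that more of them have become visible. In mixed rat cultures, IB4 lectin stains round, activated microglia brightly, while ramified ones can disappear into the astrocyte background. Controls are then undercounted most, so activation alone could double the count.

There are two other good candidates. The medium may have expanded the microglia, since many tumor lines secrete growth and survival factors such as CSF-1. A doubling in 48 hours is plausible, but the count alone doesn't establish proliferation or a tumor-supporting phenotype. Alternatively, control microglia may have died or detached after the change to fresh medium. First check the outlines on a few images, and compare intensity distributions and total nuclei. Brighter, rounder cells with unchanged nuclear counts would hint at a detection effect.

I would then repeat with three independent preps, fixing at 0 and 48 hours and adding 10 µM EdU for the final four hours. Take totals from Iba1, which labels both forms, and report the round, lectin-bright fraction separately. More Iba1-positive cells than at baseline, with a higher EdU-positive fraction than controls, indicates proliferation. Falling control counts suggest a survival effect, while unchanged Iba1 counts point to lectin binding.

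Use conditioned medium diluted 1:1 with fresh, match the serum, and include medium conditioned by non-tumor cells to control for nutrient depletion. Test the tumor line for mycoplasma too, as its products activate microglia.

If proliferation holds up, test CSF1R dependence with about 1 µM GW2580 in both media, since it can also affect baseline numbers.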